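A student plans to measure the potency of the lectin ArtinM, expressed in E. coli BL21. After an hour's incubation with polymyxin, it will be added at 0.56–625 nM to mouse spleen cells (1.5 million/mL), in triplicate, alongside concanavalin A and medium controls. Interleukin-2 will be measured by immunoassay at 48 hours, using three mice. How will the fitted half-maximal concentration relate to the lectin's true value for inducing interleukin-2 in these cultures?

Your immunoassay responds to interleukin-2 in the supernatant, which in these cultures comes overwhelmingly from T cells. The obvious worry with an E. coli product is lipopolysaccharide, whose concentration would rise with every lectin dose. However, it mainly activates B cells and myeloid cells and is a poor inducer of interleukin-2. If the lectin were inactive, you might see proliferation or inflammatory cytokines from contamination, but interleukin-2 should stay near the medium control. Endotoxin could improve costimulation, but to move the midpoint appreciably, enough would have to escape polymyxin to change the T cells' sensitivity to lectin. A large shift is unlikely.

The other consideration is that the 48-hour concentration reflects secretion minus consumption, and high doses of a mitogenic lectin can kill cells and reduce the signal. Consumption may trim the weakest responses, but it should affect the midpoint only modestly on a dose range spanning about a thousandfold. Serious toxicity would show as a downturn at the top doses, which should not be forced into a rising sigmoid.

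I would expect the fitted half-maximal concentration to be a reasonable estimate of this preparation's true value for 48-hour interleukin-2 accumulation, with no substantial shift from endotoxin. Have the student fit each mouse separately and confirm that the curve reaches its own plateau, rather than using concanavalin A as the maximum. If it is still climbing at 625 nM, the range needs extending.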